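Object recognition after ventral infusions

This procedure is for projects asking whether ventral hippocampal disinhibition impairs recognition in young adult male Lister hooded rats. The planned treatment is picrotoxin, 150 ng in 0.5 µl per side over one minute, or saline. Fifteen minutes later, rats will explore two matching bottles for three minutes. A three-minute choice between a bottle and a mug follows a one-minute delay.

1. Pilot against saline, counting shakes and convulsions for 30 minutes. Although called subconvulsive, this dose can make most rats shake and some seize without aversive stress. Labs disagree, so we need our own figures.

2. Record line crossings and time at every object. The drug cuts sampling, which the index, (mug − bottle)/(mug + bottle), conceals. If poor sampling or seizure activity lowers preference, it could pass for forgetting.

3. Where signs or low sampling occur, try a smaller dose with matched sampling and retest. Even 100 ng can produce both. If the deficit outlasts them without hyperactivity, it is probably real. If it goes, you may simply have disinhibited less.

4. Report every rat's signs and compare them with its score, since excluding convulsing animals leaves milder cases in.

5. Add counterbalanced dorsal muscimol, 500 ng per side, when hippocampal dependence matters. It impairs preference even at this delay.

6. Until signs are absent and sampling is normal, record the outcome as reduced novelty preference, naming each confound.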